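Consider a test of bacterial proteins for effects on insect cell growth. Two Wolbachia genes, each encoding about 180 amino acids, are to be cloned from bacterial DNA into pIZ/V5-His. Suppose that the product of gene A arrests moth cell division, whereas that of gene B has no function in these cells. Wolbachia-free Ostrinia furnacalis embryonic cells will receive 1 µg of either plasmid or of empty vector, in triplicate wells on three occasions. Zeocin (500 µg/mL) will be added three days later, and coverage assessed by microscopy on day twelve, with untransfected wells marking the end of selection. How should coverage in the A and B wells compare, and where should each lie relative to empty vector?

I start from what fills a well by day twelve: cells that received plasmid, survived Zeocin and then divided. Cells expressing A can be resistant but cannot multiply, whereas those carrying B or empty vector can do both.

If I imagine getting the wrong answer despite dead untransfected wells and healthy empty-vector wells, one route is that B looks inhibitory. Empty vector makes no comparable foreign protein, so it cannot reveal a burden from translating AT-rich Wolbachia codons. To mislead me, that burden would have to slow division appreciably, with a roughly 20% reduction over five doublings needed to halve coverage. But this is one small protein among thousands, and poor codon matching usually just lowers its own yield. I think a large general burden is unlikely, and B, with its similar size and origin, is a good check on it.

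The other route is that A looks harmless because little of it is made. An AT-rich sequence might be spliced or polyadenylated prematurely, or a bacterial start codon might be poorly used, while Zeocin resistance works normally. None of the planned controls would see that. Still, a short reading frame with a proper ATG and initiation context usually expresses from this strong promoter. I would check V5 staining at two or three days, with the tag in frame, before selection removes the informative cells.

Some cells could also retain resistance while losing A expression. They would have to be common to fill the well in nine days, so I expect only scattered colonies.

My prediction is that A wells will have much lower coverage than both B and empty vector, with sparse surviving cells and perhaps a few escaping patches. B should lie at or close to empty vector. Coverage would show that A inhibits growth, although distinguishing arrest from death would need a separate assay.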